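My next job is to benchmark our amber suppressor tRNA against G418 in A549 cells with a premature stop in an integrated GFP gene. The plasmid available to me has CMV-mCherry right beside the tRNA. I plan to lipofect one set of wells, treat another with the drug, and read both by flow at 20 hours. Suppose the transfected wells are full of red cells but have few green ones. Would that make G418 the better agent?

I couldn't conclude that, because this plasmid handicaps the tRNA. In lipofected A549 cells, an adjacent Pol II marker removes many of the cells that would otherwise show readthrough. With CMV at my time point, the red count would look fine and the remaining green cells would be normally bright, so neither would warn me.

Before involving the drug, I need the same plasmid with the CMV-mCherry cassette deleted. I'll transfect both versions in equimolar amounts and even out the DNA mass with promoterless filler. At 20 hours I'll compare green cells as a percentage of all live cells, which is also how I'll score G418.

If the marked version comes up short and I still want a delivery marker, I'll first try mCherry on a second plasmid. I can't take recovery for granted, so those wells must be checked against the tRNA alone.

Unless a marked format gives enough readthrough to represent the tRNA fairly, the marker-free plasmid is what goes up against the drug.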